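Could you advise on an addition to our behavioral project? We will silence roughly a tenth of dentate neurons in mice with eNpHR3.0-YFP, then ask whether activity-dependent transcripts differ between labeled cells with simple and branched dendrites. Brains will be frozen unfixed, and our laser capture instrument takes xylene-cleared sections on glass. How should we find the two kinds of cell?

You need to read a marker after a treatment that sounds certain to erase it. However, detection needs only one small feature to last, and firmly held features often do. In splicing research, a protein complex clamped around RNA stays on through a detergent that removes looser partners.

Your firmly held feature is YFP joined to a pump that crosses the membrane several times. Writing it off would mean adding a nuclear label that cannot distinguish your two groups.

Use the construct you already have. In dentate sections, it shows somata and dendrites after air-drying, ethanol and xylene, probably because it cannot leak away as soluble reporters seem to. Soluble tdTomato or EGFP merits a pilot only for somata, with fresh embedding and sections kept frozen until rapid dehydration.

Cut at 10–12 µm, dry for five minutes, and give 30 seconds each in 75%, 95% and 100% ethanol, then a minute in xylene. Rehearse on a spare unfixed brain, classifying at 40× and capturing before the YFP bleaches.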